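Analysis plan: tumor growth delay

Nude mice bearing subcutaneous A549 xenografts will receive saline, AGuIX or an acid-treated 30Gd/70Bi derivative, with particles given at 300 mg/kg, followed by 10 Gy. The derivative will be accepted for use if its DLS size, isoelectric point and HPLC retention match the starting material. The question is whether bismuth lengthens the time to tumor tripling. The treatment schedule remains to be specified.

Each formulation's irradiation time will be derived from its own biodistribution. The acceptance tests cannot justify a shared schedule, because in this model the derivative meets them while circulating longer, depositing more in liver and persisting in tumor for a day, against hours for AGuIX.

A separate cohort of 24 tumor-bearing mice will receive the treatment dose intravenously, giving three per formulation at each of 1, 4 and 24 hours and 7 days. Additional uninjected mice will supply blanks. Blood, tumor and major organs will be weighed, microwave-digested in 69% nitric acid and assayed for Gd and Bi by ICP-MS. Metal per gram will be plotted against time.

Because heavy elements enhance dose wherever the beam meets them, the retained derivative will be irradiated when blood has cleared and tumor content remains high. This rule is workable, although its benefit over earlier exposure is not established. AGuIX will be irradiated at peak tumor uptake. The provisional intervals are 24 hours and 30 minutes respectively, to be finalized from the curves before randomization.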